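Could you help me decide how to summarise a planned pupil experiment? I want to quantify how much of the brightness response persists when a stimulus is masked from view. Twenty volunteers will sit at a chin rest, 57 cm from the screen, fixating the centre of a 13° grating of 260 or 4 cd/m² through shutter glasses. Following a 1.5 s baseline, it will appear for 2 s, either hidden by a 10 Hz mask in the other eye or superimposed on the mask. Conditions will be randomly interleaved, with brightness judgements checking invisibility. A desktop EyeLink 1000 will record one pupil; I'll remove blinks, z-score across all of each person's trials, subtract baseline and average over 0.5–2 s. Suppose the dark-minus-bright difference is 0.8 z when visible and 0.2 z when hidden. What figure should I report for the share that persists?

I'll follow the signal from screen to number. The shutter glasses remove much of the light, but they attenuate bright and dark gratings by the same factor in both conditions. The mask drives the pupil too, but it is present throughout the comparison, so its additive contribution drops out of each dark-minus-bright difference. Both pupils respond together, so recording one loses little. The two eyes' inputs needn't add linearly, however, so if the visible grating shares an eye with the mask, the comparison includes that change in arrangement as well as awareness. That limits the mechanistic claim without changing the share that survives this masking procedure.

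Next the pupil becomes a camera image, and eye rotation foreshortens it. With central fixation and a chin rest, mean gaze differences should be well under a degree. Even with an off-axis camera, that changes apparent area by roughly half a percent or less, whereas a 65-fold luminance difference should change it by many percent. Gaze would also have to differ systematically between bright and dark trials, including those the volunteer cannot see. I don't expect that to matter, and the recorded gaze positions can confirm it.

Then comes the arithmetic. Could z-scoring distort the ratio? It would if each condition were scaled separately, but you use one standard deviation per person, which divides both differences equally. Baseline subtraction removes the offset, and 0.5–2 s captures the main light response after its latency.

I would report 0.2 divided by 0.8, so about 25% of the visible brightness response persists, a 75% reduction. Use the ratio of group means, with a confidence interval from resampling participants with their paired values, since individual ratios become unstable when the denominator is small. Give both differences alongside it, and describe it as the share over 0.5–2 s under masking, with invisibility confirmed by the brightness judgements.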